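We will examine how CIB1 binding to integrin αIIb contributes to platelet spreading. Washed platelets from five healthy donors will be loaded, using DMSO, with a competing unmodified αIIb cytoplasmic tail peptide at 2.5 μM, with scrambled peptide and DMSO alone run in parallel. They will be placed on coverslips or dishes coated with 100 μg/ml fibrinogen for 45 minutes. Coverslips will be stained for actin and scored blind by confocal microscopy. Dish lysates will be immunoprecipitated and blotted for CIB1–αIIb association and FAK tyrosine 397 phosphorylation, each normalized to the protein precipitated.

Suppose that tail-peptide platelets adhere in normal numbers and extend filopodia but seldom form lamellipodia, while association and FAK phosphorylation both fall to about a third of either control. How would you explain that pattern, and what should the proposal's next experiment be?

Peptide competition was developed with purified proteins, where access is free and binding partners are known. Neither is assured in platelets. An unmodified, charged peptide crosses membranes poorly, so DMSO loading could fail. Here, however, a sequence-specific loss of two thirds of an intracellular association suggests useful entry, while normal adhesion and filopodia argue against general damage or blocked fibrinogen binding.

The tail also binds other proteins, which a scrambled control cannot distinguish from CIB1. For these to explain the result, their displacement would have to block spreading while the measured CIB1 loss was incidental. That is possible, though less economical than a CIB1 contribution, and merits a specificity control.

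Platelets also amplify their own activation. Spreading on fibrinogen without added agonist relies substantially on secreted ADP, so reduced secretion could account for much of the lamellipodial defect. FAK phosphorylation could then fall partly as a consequence of poor spreading.

The likeliest explanation is that CIB1 binding to αIIb supports the outside-in signalling that activates FAK and converts filopodial platelets into fully spread ones, while initial attachment needs little of it. The next experiment should be a rescue with roughly 10 μM ADP, measuring lamellipodia, FAK phosphorylation and association, alongside granule release without added agonist. Restored spreading despite low association would show that the actin machinery is intact and the requirement can be bypassed, and reduced release would implicate secretion. Failed rescue would favour a more direct cytoskeletal role. A tail variant verified to lose CIB1 binding should run alongside and should leave spreading intact.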